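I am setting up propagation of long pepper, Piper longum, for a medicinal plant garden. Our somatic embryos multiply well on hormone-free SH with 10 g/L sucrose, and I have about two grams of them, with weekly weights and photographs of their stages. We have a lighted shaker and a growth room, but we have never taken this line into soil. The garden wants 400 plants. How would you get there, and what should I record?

Settle the conversion sugar first. In the related black pepper, simply raising sucrose to 3% gives plenty of plantlets, but their taproots are weak and about half die during hardening, even after charcoal rooting. With 3% glucose, taproots are thick and nearly all survive direct potting. That evidence is narrow, and some species prefer sucrose or maltose, so long pepper needs its own comparison.

1. Keep multiplying in darkness on your present medium, because 3% glucose suppresses multiplication in black pepper.
2. Prepare full-strength, hormone-free liquid SH with either 30 g/L glucose or 30 g/L sucrose as the only sugar. Adjust to pH 5.8 and autoclave at 121°C for 15 minutes.
3. Set up at least three 250 mL flasks per sugar, each with 50 mL of medium and about 50 mg of torpedo to cotyledonary embryos. Count the embryos going in.
4. Shake at about 25°C under 16-hour days, and renew the medium after 15 days.
5. Around day 30, record conversion, taproot thickness, branching and glassiness. Merely noting whether a root is present hides the difference that matters.
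6. Pot green plantlets with thick taproots directly into equal parts sand and potting soil. Send only poorly rooted ones to solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal, and record which needed this.
7. Cover the pots with moistened clear bags for 15 days, at about 25°C and 70% room humidity under 16-hour days. Count survivors by flask after hardening.

Multiply the conversion fraction by the survival fraction, and adopt the sugar with the higher product. Divide 400 by that yield to find your embryo requirement. If the yield were 0.8, for example, you would need 500. Allow extra if the garden will harden the plants in a greenhouse, where survival may be lower.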